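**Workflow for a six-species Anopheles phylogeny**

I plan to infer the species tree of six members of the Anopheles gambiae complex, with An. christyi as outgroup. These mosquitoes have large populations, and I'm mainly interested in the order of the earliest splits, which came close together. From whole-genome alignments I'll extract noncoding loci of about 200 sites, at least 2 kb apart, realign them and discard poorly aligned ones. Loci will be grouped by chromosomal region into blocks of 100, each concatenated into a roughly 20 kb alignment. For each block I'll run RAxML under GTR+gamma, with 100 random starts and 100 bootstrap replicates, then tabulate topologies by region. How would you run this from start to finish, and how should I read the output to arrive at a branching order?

Let's start with what concatenation assumes: every site shares one tree. That suits well-separated speciations, where lineages coalesce between splits. We have huge populations and closely spaced splits, so incomplete lineage sorting will be extensive, and each block will blend many genealogies. When internal branches are well below one coalescent unit, plausible here, concatenation can consistently favour the wrong tree. More blocks and higher bootstraps then only reinforce the error, precisely at the nodes we want.

We also need the genome to follow species boundaries. These mosquitoes hybridise, and autosomal introgression, especially between arabiensis and gambiae/coluzzii, is extensive enough to dominate a vote. Inversions such as 2La have their own histories too.

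So we keep the extraction and filtering, but leave the loci separate. Short, spaced loci suit a multispecies coalescent analysis in BPP, which integrates over their poorly resolved gene trees. Summary methods would suffer from having only 200 sites per tree. We run each 100-locus block with several chains, check convergence, and repeat without christyi to test sensitivity to that distant outgroup. We tabulate autosomal arms, inversions and the X separately, then fit explicit introgression models to the competing trees. Finally, we simulate under the fitted history and run the RAxML workflow to see whether it misleads.

We should take the branching order from the coalescent analysis, favouring the distal X's Xag region, which resists gene flow. The commonest RAxML topology will probably reflect introgression, and even on the X its earliest splits may be confidently wrong.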